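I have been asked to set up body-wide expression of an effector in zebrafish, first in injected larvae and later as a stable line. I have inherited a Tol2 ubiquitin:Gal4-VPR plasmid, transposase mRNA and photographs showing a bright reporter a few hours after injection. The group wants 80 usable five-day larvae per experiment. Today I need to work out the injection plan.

The usual approach would be to keep familiar Gal4 and inject extra embryos to cover losses, but here the losses would be nearly total. With this promoter and Tol2, even 15 pg of Gal4-VPR plasmid is likely to leave almost nothing alive on day five. Those early photographs cannot tell me about that.

I will switch to QF-VPR and QUAS responders. It activates about as well, lacks the middle domain largely responsible for the original QF's toxicity, and spares most embryos. Since VPR is common to both, Gal4's DNA-binding domain is the likely culprit, though the mechanism is unknown. If we must keep Gal4, I will test much lower doses, restricted or inducible expression, or mRNA for early readouts, treating comparison groups alike. I have no established safe ubiquitous dose to rely on.

The ranking rests largely on one laboratory's work, so I need local thresholds. I will try 1, 3, 7.5 and 15 pg, with about 100 embryos per condition over three clutches, recording normal, deformed and dead larvae through day five. Every dose gets 25 pg of transposase mRNA, because omitting it can hide the toxicity.

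My controls will be transposase alone and a frameshifted driver plus transposase. If both are harmless, I can blame any damage on the expressed protein.

The number to inject is 80 divided by the fraction of injected embryos ending up healthy and reporter-positive, plus a margin. Should that fraction be a quarter, I would round 320 up to 400. Near zero, I would redesign, since the few survivors probably express little driver.

For the line, even ubiquitous QF-VPR may give scarce, weak founders. I will use a heat-shock promoter, starting with one-hour shocks at 37°C from day two.

Finally, I will check brightness and the effector's action in survivors and their offspring, because a living fish may carry a useless driver.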